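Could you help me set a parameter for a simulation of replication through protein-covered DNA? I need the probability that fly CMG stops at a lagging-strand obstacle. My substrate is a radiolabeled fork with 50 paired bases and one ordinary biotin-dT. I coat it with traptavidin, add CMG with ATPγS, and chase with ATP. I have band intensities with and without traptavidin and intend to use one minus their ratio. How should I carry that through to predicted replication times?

Remeasure with traptavidin added between CMG loading and the ATP chase before you simulate anything. Your formula counts every helicase that failed to load as one that stopped. Coating such a short fork first can lower the yield around twofold, so a harmless obstacle could acquire a stopping probability near one half, compounded at every simulated encounter.

Keep the DNA uncoated during the ATPγS incubation. Then introduce enough traptavidin to shift all the fork, and chase with 2.5 mM ATP containing excess biotin. Alongside, run your original order and an obstacle-free sample. If only the original order inhibits, attribute that loss to loading and leave it out of the parameter.

Stay with traptavidin, as streptavidin escapes more readily from this attachment in double-stranded DNA, and confirm that it survives a helicase-free biotin challenge. With the modified strand labeled, true bypass gives product that still carries protein.

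Finally, include single-stranded competitor in the chase and take a time course. Your model may need a brief pause, or no penalty, instead of permanent arrest.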